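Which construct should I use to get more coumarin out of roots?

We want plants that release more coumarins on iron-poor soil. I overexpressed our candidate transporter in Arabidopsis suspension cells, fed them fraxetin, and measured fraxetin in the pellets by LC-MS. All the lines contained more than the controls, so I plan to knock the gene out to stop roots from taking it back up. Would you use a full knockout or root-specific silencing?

Hold off on both, because you could be removing the exporter you need. Plant cells can rapidly store fraxetin as glycosides, and an exporter may drain that large reserve while raising free fraxetin. Agreement among lines cannot exclude this.

Repeat the feeding and total the moles of fraxetin plus its glycosides in pellets (C) and medium (M). Check that recovery is similar across lines, then compare C/(C + M). If overexpressors retain less and their medium holds more, try overexpression in roots. Only the opposite result supports your knockout plan.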